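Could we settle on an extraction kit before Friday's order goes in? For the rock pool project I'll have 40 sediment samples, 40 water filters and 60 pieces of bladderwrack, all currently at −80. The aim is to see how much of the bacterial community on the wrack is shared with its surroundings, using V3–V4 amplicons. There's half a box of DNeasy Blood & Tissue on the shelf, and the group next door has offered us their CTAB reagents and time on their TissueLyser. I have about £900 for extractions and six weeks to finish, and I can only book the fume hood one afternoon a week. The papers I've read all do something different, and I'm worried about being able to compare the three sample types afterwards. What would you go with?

I'd use one bead beating soil kit for all three, which keeps extraction bias similar, tackles sediment and wrack inhibitors, and needs no hood. With blanks, you need 150 preps at £6 each. PowerSoil Pro is my first choice but will probably exceed that, so also get quotes for NucleoSpin Soil and Zymo Quick-DNA Fecal/Soil and order whichever fits.

1. Wash the bacteria off the wrack. Grinding releases inhibitors and chloroplast DNA, which V3–V4 primers amplify, and even swabbing can rupture host cells. Shake 1.5 to 5 g of thawed tissue in sterile PBS with 1% BFR Peroxyvir, a detergent and enzyme mix to add to Friday's order (two hours, 25 °C, 180 rpm). Clear debris at 300 × g for 15 minutes, then spin the supernatant at 10,000 × g for 10 minutes at 4 °C and keep the pellet.
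2. Use 250 mg of sediment, and cut filters into strips.
3. Run pellets, sediment and filters on the TissueLyser for two five minute rounds at 25 Hz, mixing sample types and including a blank in each batch.
4. Try two of each type and a wash blank through PCR in week one, as wash recovery varies between seaweeds. If any samples fail, dilute 1:10 to check for inhibition, and purify further if that works. If washes yield too little to amplify, use swabs or thin surface shavings. Allow extra sequencing depth either way, since soil kits can carry over more chloroplast DNA.

CTAB is cheaper, but its chloroform steps would leave little hood time for repeats, so use it only if no quote fits. Blood & Tissue copes poorly with sediment, and using it for just one sample type would confound kit with habitat.

Before counting shared ASVs, remove organelle reads and subsample to equal depth, since overlap depends heavily on depth.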